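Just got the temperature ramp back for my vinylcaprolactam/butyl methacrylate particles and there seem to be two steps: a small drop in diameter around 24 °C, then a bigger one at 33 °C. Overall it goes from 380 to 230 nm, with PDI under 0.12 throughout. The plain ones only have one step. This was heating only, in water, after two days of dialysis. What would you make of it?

Most likely your particles have two regions of different composition. Butyl methacrylate reacts faster than vinylcaprolactam, so a batch synthesis tends to give a more hydrophobic interior, which would collapse around 24 °C, and a nearly pure vinylcaprolactam shell, which collapses at the usual 33 °C. The single step in your plain particles fits that, and the falling size and low PDI argue against aggregation.

Two separate particle populations are less likely but possible, since DLS won't resolve similar sizes. The small step could also be a settling artefact if it sits near the start of your ramp.

I'd rerun from 10 to 45 °C and back in 1 °C steps, with five to ten minutes of equilibration and three readings each. If the step exceeds the scatter and returns on cooling, it's real. Plot the count rate too, as it often shows both transitions clearly. One population by TEM or AFM would support the core and shell picture, as would a first step that shifts lower with more butyl methacrylate.

If two steps don't hurt your application, there's nothing to fix. Just take your swollen diameter at 10 to 15 °C, because room temperature sits on the first transition. For a single step, feed the butyl methacrylate over 30 to 60 minutes, and expect a transition below 33 °C.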